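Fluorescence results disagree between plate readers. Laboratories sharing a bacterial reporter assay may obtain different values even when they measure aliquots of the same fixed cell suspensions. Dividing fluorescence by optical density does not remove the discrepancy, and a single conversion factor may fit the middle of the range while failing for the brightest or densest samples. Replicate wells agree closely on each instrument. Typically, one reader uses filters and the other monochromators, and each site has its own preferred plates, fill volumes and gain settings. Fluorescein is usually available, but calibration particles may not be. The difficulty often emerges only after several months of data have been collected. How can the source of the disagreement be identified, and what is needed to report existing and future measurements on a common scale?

The likeliest cause is nonlinearity, since detectors saturate with bright samples and optical density under-reads dense ones, differently on each reader.

Run twofold dilutions of fluorescein (in pH 7.4 PBS) and shared fixed cells using each site's usual settings, examining blank-subtracted fluorescence and density separately. Flattening that disappears at lower gain indicates saturation, while curvature only with cells indicates scattering. Constant offsets suggest optics or path length.

Report fluorescein equivalents per particle, using silica microspheres, or per cell, using a counted reference suspension. Include a shared fluorescent strain to correct spectral differences, and fix plates, volumes and gains.

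Existing data can be converted by calibrating at the original settings, provided stored controls show no drift. Mild density curvature is correctable, but saturated readings must be excluded or remeasured.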